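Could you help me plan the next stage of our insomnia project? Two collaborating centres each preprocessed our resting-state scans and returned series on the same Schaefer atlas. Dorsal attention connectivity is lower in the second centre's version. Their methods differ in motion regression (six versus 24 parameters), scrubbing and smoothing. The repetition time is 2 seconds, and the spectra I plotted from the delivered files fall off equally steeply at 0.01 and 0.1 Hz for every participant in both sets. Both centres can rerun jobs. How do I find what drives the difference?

You can go directly to testing the three documented differences. With outputs prepared elsewhere, my concern would normally be that one set had missed its advertised filter. That is the case in ABIDE, where selecting "filtered" gets you band-passed data from three pipelines and unchanged data from NIAK. One then has to compare variants and see how much of the gap outlasts matched filtering. Your delivered files already show the same upper cutoff, which drift removal would not produce, so that explanation is excluded.

Start by fixing the outcome. Apply z = arctanh(r) to each correlation, average the dorsal attention edges, and take the difference between centres for each participant. Keep the participants and atlas constant from here on.

Next, ask the second centre for three reruns, each starting from its current settings. One should adopt the first centre's motion model, another its scrubbing rule, and the last its smoothing kernel. Keep the filter as it is in all of them. I would begin with motion regression, although that order is only a judgement.

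For each rerun, recalculate the paired gap and subtract it from the original. Give the mean change with a confidence interval. For the scrubbing run, also record how many volumes each person retains, since shorter series give noisier correlations.

Then request a run with all three settings changed together. If its effect differs from the sum of the separate effects, the settings interact. If a gap persists, compare slice timing and registration, again changing one thing at a time.

Finally, calculate within-network minus between-network mean correlation in each version, to see whether the networks have become less distinct. Should it approach zero, inspect region ordering and atlas alignment first.

In the paper, assign contributions only to settings that you varied, and describe any others as possible explanations.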